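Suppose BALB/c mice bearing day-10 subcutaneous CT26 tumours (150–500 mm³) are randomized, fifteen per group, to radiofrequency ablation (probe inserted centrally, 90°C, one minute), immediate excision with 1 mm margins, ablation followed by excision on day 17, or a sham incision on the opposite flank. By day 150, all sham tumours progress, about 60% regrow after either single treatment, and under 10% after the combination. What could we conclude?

The sham incision is on the opposite flank, so no group has a probe inserted into the tumour without heating. Could puncture-induced inflammation account for the benefit? It would have to prevent most recurrences of an established, fast-growing tumour. A single narrow track injures very little tissue, and CT26 tumours of this size ordinarily keep growing after needle insertion. Heating to 90°C coagulates a substantial volume, causing far more cell death, antigen release and inflammation. The excision-only mice also receive a much larger wound at the tumour site, and most still relapse. An unheated probe group would be very unlikely to change the interpretation.

We can conclude that ablation followed by excision a week later gives much better lasting control than either treatment alone. The figures correspond to about nine recurrences among fifteen mice versus at most one, a convincing difference even at this group size (roughly p = 0.005 or less by Fisher's exact test). With follow-up to day 150, the recurrence-free mice can reasonably be regarded as cured.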